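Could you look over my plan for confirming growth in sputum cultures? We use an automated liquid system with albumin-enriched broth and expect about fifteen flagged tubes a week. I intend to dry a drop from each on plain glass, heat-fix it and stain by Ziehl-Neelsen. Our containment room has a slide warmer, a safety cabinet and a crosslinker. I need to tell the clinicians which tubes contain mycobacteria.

Heating alone is customary, but it holds broth smears so poorly that about a third of true positives read negative. UV-C after heating nearly abolishes those misses and converts the albumin into a film that withstands staining. If that film anchors the bacilli, as seems likely, your broth supplies its own glue.

Start with 10 minutes at about 3.5 mW/cm² in your crosslinker, smears uncovered and facing up. Check the exposure by counting bacilli against a paper-masked duplicate from a positive tube. Treat slides as infectious, and make your routine heat, then UV-C, then stain.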